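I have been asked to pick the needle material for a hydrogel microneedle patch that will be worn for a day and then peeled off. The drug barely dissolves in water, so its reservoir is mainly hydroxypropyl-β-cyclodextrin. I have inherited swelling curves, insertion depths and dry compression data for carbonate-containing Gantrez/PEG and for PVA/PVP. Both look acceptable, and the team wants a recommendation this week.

Start with citric-acid-crosslinked PVA/PVP, I will tell them, and approve it only together with our reservoir. My inherited data say nothing about gel soaked in concentrated cyclodextrin, which can cause Gantrez/PEG tips to stay behind in skin. That warning rests on little evidence, so I will keep both candidates in skin for the full day under our reservoir, with glucose substituted in the controls. Then I will examine the needles and unwiped skin microscopically and count missing tips. Only materials that withdraw intact will be ranked on delivery.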